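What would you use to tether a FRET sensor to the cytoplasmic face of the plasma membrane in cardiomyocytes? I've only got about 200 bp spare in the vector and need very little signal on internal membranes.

I'd use the C-terminal targeting region of K-Ras4B, meaning the polybasic stretch plus its CAAX motif. The last 20 or so residues need only about 60 bp and give strong plasma membrane enrichment. Put it at the extreme C terminus after a flexible linker of 5 to 10 residues, with the stop codon immediately after the CAAX. It doesn't depend on palmitoylation, so it largely avoids the Golgi pool seen with H-Ras or N-Ras tails.

If your sensor needs a free C terminus, use the first 10 to 15 residues of Lyn or Lck, keeping glycine at position two for myristoylation. These also fit easily, but favor ordered membrane domains and can give some Golgi or endosomal signal. They are worth comparing if you'll strongly activate PKC or deplete phosphoinositides, since either can loosen the K-Ras anchor. Changing the serine corresponding to K-Ras position 181 to alanine removes its main PKC site.

Keep expression low, using the smallest vector dose that gives usable FRET, and with adenovirus image at 24 to 48 hours. Check localization by confocal against a surface membrane dye applied briefly. In adult ventricular myocytes, striations about 2 µm apart are expected because T-tubules are plasma membrane, whereas a perinuclear ring or puncta indicate an internal pool.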